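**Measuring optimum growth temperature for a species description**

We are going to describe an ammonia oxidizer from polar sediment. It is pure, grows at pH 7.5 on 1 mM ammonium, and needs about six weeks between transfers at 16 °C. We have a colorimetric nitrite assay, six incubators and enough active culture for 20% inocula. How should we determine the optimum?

**Best answer**

With a heavy inoculum, even a long incubation covers few generations. That matters whenever you want a lasting property, since cells can briefly perform well under conditions that their descendants cannot tolerate, probably because damage takes generations to mount up.

Your six weeks amount to about 2.3 doublings. Choosing the winner from one batch could put both the published optimum and the upper limit too high. At least one cold-adapted ammonia oxidizer starts fastest at a temperature where it then slows through the second and third passages, so make persistence part of your definition.

Start triplicates from one culture at 4, 10, 13, 16, 19 and 22 °C, measuring carried-over nitrite on day zero. Take each rate from the exponential slope of ln(nitrite). Continue the leader, its neighbours and the 16 °C control for at least three passages, always transferring 20% at 600–700 µM nitrite. Exclude temperatures where rate or final nitrite keeps dropping relative to the control, and allow a year or more for the cold bottles. Publish the fastest stable temperature as the optimum, listing short-lived activity separately.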